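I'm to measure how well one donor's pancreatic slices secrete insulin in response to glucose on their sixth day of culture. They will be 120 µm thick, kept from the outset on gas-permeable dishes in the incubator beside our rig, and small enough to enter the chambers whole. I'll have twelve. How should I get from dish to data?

Oxygen starvation is the usual fear with cultured slices, but the gas-permeable bases address that. What catches my eye is that I'm assessing normal function in cut tissue, and cells can carry a reaction to handling into an assay. Newly cut or shipped human slices respond weakly to glucose, probably from transient stress, and should get about a day to recover.

That requires a recent insult, however. Mine will be six days past the blade, with no journey and no trimming, so I can test them on the day without an added rest. I'll shake them for 60–90 minutes in Krebs buffer with 3 mM glucose at 37 °C, load four per chamber and flush at 100 µL/min for 90 minutes. Then I'll collect one-minute fractions through low glucose, 16.7 mM glucose, low again and 30 mM KCl.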